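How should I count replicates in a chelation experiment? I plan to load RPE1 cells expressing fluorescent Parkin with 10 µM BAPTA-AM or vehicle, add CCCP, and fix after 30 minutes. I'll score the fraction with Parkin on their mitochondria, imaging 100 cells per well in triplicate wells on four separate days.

Best answer: Before counting replicates, ask whether a single-dose blocker comparison measures what you intend. It can mislead when the drug also hits another process that contributes to the score. In these cells, 10 µM BAPTA-AM suppresses general autophagy, so next-day mitochondrial clearance would exaggerate a mitophagy-specific need for Ca²⁺. Clearance experiments need a dose, typically 5 µM, checked by LC3 blotting with and without bafilomycin.

That confusion requires a readout that depends on degradation. Yours is Parkin's arrival at 30 minutes, which precedes engulfment and digestion. Keep your dose and proceed as planned. Average the three wells for each condition on each day, then compare chelator with vehicle, paired by day. Your n is four.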